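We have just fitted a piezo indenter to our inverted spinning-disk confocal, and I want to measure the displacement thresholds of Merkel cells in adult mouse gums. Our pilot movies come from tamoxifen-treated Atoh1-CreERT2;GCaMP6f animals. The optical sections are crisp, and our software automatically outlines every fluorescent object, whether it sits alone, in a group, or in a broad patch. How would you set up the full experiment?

Use VGLUT3-Cre to drive GCaMP6f, verify it against keratin 8 (K8), and measure only individual cells within clusters. Most of what Atoh1-CreERT2 labels in the adult mouth can be other epithelial cells, and these respond to indentation too. A confocal sharpens their image, but their thresholds would still end up in your Merkel cell data.

1. Before recording, stain gingival whole mounts for GFP and K8, which identifies Merkel cells. Specificity is the double-positive count over the GFP-positive count, and coverage is the double-positive count over the K8-positive count. Only high specificity lets you assign a response to Merkel cells.

2. Score clustered and scattered cells separately. With VGLUT3-Cre, expect nearly all clustered cells to contain K8 and most scattered ones to lack it. Some sensory neurons also carry the label.

3. Digest the gingiva in dispase for 2–3 hours at room temperature. Peel the epithelium, lay its basal face on a coverslip, and cover it with about a millimeter of 1.5–2% low-melting agarose.

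4. Drive a flat probe into the agarose for about one second every 45–90 seconds, going deeper each time. Plan for thresholds of a few hundred micrometers.

5. Register the frames, drop defocused ones, and subtract background. Restrict your software to clustered cell bodies about 9–12 µm across, and reject patches and cells that never recover.

6. Compute (F − F0)/F0 against the resting fluorescence F0, and take the smallest displacement that evokes a response as the threshold.

7. Finish with 75 mM KCl. Almost every Merkel cell should respond, even if only a minority responded to the probe.

Stain your pilot line as well, since its poor specificity is not established for every allele or dosing schedule. If it passes, you can keep using it. Until then, the pilot thresholds belong to labeled epithelial cells of unknown type.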